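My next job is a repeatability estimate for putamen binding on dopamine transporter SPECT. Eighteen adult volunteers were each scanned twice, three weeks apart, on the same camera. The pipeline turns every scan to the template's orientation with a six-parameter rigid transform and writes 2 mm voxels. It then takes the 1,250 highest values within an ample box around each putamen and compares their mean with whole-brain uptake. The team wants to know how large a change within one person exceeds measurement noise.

Seeing a template and a constant voxel count together makes me check for scaling. With affine registration, a small head is enlarged by the determinant, DET, and its striata end up too big because they naturally follow only the 0.4 power of intracranial volume. The highest voxels then come from the core alone and flatter the binding ratio. That is when the count needs a factor of DET^0.6.

Here the transform has six parameters, so it only rotates and translates. DET is exactly 1 for everyone, and no striatum gets enlarged. Each volunteer is also being compared with their own anatomy, using the same physical 10 mL at both visits. The existing extraction suits the question.

After checking for motion and confirming that the boxes contain the putamina, I will calculate the paired differences in binding ratio. A Bland–Altman plot will show any drift or dependence on binding level. If neither appears, I will report 1.96 times the standard deviation of those differences as the repeatability limit, with its uncertainty.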